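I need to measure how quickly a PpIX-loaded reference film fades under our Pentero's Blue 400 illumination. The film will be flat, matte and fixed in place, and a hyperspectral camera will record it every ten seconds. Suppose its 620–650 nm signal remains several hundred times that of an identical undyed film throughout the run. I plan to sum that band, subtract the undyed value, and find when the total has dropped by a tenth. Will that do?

Your film outshines its blank several hundredfold, even at the end, and that settles the matter. A background that rises towards the red can occur on this microscope, and it deserves a freely sloping fit when you seek weak PpIX amid blood and glints. Here the entire background, whatever its shape or source, is under one percent of the reading, and you have no borderline detection to make. Sum 620–650 nm, subtract the undyed film, divide by the first reading, and report the time at which the ratio reaches 0.9.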